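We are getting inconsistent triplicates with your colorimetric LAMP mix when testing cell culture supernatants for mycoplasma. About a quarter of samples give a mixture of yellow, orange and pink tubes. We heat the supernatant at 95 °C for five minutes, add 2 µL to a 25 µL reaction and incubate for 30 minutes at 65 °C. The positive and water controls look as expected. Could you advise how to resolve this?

The likeliest cause is mycoplasma near the detection limit, so that replicates start at different times and some are unfinished at 30 minutes. Medium carryover is the other main candidate, because its buffering and acidity affect the pH indicator and heating does not remove them. Controls in water would reveal neither problem.

We suggest taking a few affected samples through these steps:

1. Check the colour before incubation. Tubes that are already orange or yellow indicate acidic spent medium, although pink tubes can still be affected by buffering.

2. Read at 30, 40 and 45 minutes, alongside water and known negative supernatant. If the replicates converge on yellow while the negatives stay pink, validate the later read time. Letting tubes cool before the final reading improves contrast.

3. Compare neat supernatant with a fivefold dilution in water, and spike a small amount of positive control into both water and negative spent medium. Improvement on dilution, or a weaker spike in medium, indicates interference. Fewer positives on dilution with a normal spike indicates scarce target.

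4. Concentrate and wash the sample, which addresses both causes and is our preferred routine fix. Clear cells at 200 × g for five minutes, then spin 1 mL of supernatant at about 16,000 × g for 10 minutes. Rinse the often invisible pellet with saline, spin again and resuspend in 50 µL nuclease-free water. Heat as before, mix, spin briefly and use 2 µL.

If known negative supernatants also give occasional yellow tubes, suspect contamination or nonspecific amplification. Use fresh aliquots in a clean area, set up on ice and keep finished tubes closed.

Please treat mixed or orange results as unresolved and quarantine those cultures. Retest near confluence, after at least three days without antibiotics or a medium change, when a true infection should be clearer. Any that remain ambiguous should be checked by qPCR on extracted DNA.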